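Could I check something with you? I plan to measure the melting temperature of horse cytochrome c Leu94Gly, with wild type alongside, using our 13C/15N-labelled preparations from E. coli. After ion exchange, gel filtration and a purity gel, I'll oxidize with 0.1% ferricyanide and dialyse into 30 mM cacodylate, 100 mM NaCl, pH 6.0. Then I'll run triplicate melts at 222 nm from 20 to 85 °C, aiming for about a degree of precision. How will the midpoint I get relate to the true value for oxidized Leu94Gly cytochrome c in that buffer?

My first thought is that you'll get the true midpoint, since you have pure, oxidized protein in the right buffer and 222 nm follows helix loss directly. Could the labels shift it? They would have to change hydrogen bonding or packing appreciably, but 13C and 15N leave the electronic structure alone and only slightly alter vibrations, much the same way in the folded and unfolded states. Deuteration can move melting temperatures noticeably, but you aren't changing any hydrogens. I'd expect any shift to be well below your one-degree precision. So your midpoint should match that of ordinary oxidized Leu94Gly in that buffer within experimental error, with no isotope correction.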